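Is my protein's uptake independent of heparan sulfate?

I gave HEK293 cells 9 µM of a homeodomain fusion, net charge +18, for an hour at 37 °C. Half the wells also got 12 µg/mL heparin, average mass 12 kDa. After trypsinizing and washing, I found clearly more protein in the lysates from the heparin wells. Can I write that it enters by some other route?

Run a heparin dose series before you write that. Try 0, 4, 12, 24, 36, 110 and 220 µg/mL, which takes you from excess protein to excess binding sites.

Your present dose gives 1 µM chains (µg/mL divided by kDa), so there are nine proteins per chain. A chain with about 55 negative charges holds roughly 55/18, or three. You reach that capacity at 36 µg/mL, and a blocking control should start around 110.

Below capacity-matching doses, long heparin can collect protein into micrometre-sized clumps that cells appear to endocytose well. Uptake may climb severalfold before more heparin suppresses it. Don't count on that shape, though, because low doses have also proved inhibitory with other peptides, for unknown reasons.

To check the explanation, compare protein alone with low-dose and high-dose mixtures by dynamic light scattering, without spinning or filtering. Repeat the enhancing dose at 4 °C, expecting less uptake than with cold protein alone. Then try a 20-residue heparin fragment, which should give neither clumps nor a boost.

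Your increase doesn't exclude heparan sulfate. Heparinases or deficient cells will test that directly.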